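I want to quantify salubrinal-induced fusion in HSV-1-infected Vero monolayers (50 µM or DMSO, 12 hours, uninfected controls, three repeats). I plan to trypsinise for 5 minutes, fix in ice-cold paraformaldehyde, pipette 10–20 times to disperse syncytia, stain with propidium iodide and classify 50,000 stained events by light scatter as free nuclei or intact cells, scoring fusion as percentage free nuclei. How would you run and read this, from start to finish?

The assay relies on large syncytia tearing under shear that single cells survive. Harvesting could rupture unfused cells, but five minutes of trypsin and ordinary pipetting should break few, and infected DMSO cultures show that baseline. To mimic extensive fusion, salubrinal would have to make a large fraction of single cells fragile, which is unlikely.

Paraformaldehyde also toughens syncytia, and each surviving one counts as a single event or is lost. Crosslinking is slow on ice, however, so immediate pipetting should release many nuclei. Incomplete dispersal would understate fusion without reversing the comparison.

Propidium iodide enters free nuclei more readily than intact cells. Fixation usually admits enough dye, but the gate must include dim cells or the percentage will be inflated.

The plan should work as a relative index. Photograph the monolayers at 12 hours, retain floating material, trypsinise, add cold fixative and pipette immediately with a fixed stroke count. Complete fixation, stain with RNase present, and check dispersal microscopically. Set scatter gates using uninfected cells and detergent-released nuclei, excluding debris and doublets. Report 100 × free nuclei/(free nuclei + intact cells) for each repeat. A rise with salubrinal confined to infected cultures, matching the photographs, indicates increased fusion.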